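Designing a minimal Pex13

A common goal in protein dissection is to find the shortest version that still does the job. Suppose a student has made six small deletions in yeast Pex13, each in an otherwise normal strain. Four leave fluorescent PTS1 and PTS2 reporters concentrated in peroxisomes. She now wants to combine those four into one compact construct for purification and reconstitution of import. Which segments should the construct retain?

The design depends on whether those four segments are dispensable, which the images have not established. PTS2 cargo travels with the reusable carrier Pex7. Cells have enough spare Pex7 to hide a transport fault, so she could discard a segment that her reconstitution will need.

Before combining deletions, she should retest each with less carrier. A tetracycline-responsive riboswitch just upstream of the PEX7 start codon allows repression. She should aim for a tenth of native protein, confirm similar amounts across strains by immunoblotting, and ease the repression if full-length Pex13 no longer supports import. She then compares peroxisome-to-cytosol fluorescence ratios with wild type at both levels. Any segment whose loss impairs PTS2 import under repression, while sparing PTS1, must stay.

She should also compare Pex7 in the organelle pellet with total Pex7 at native expression. Enrichment that depends on Pex18 and Pex21 suggests trapping and is another reason to retain a segment.

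Finally, the combined construct needs both tests. The tenfold target rests on limited evidence, so her wild-type control should set the working level.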